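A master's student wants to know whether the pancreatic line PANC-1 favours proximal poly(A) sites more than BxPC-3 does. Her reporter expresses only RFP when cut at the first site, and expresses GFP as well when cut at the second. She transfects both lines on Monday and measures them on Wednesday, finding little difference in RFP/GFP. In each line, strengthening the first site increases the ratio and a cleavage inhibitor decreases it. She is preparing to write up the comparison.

**Question 1. Can she conclude that the lines choose poly(A) sites alike?**

She cannot do so yet. Her signal comes from transiently transfected plasmid, which can obscure differences that exist in the lines' own genes. Her two checks establish that the reporter senses site strength and inhibition within a line. A reporter can pass both and still miss a difference between lines.

**Question 2. What should she change, and how?**

The essential change is to integrate the reporter using piggyBac. She should pair a weak first site with a strong second site to preserve the GFP signal, and put the doxycycline-inducible cassette between piggyBac repeats. She also needs rtTA, a selection marker and a control with the first site deleted.

For each construct and line, she should make three independent polyclonal pools by co-transfection with transposase, then select for about two weeks. She will know that free plasmid has gone when an unselected, no-transposase culture no longer lights up with doxycycline. After a 24–72 hour pilot confirms that the ratio settles, she should induce both lines together and collect flow data at around 48 hours.

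Each pool provides one replicate, calculated as its median log2(RFP/GFP) in RFP-positive cells minus that line's control value. The subtraction corrects for translation differences. Higher values in PANC-1 would support her idea.

**Question 3. How can she tell whether the new answer reflects the cells' biology?**

She should see whether endogenous proximal-to-distal ratios point the same way, using 3′-end sequencing or RT-qPCR across several genes. Intronic sites belong in that panel because 3′UTR sites alone may show little contrast. An optional JTE-607 series from 0.1 to 10 µM should lower the log ratio more steeply in the line with greater processing activity. These checks matter because the benefit of integration has been little tested and its cause is unknown.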